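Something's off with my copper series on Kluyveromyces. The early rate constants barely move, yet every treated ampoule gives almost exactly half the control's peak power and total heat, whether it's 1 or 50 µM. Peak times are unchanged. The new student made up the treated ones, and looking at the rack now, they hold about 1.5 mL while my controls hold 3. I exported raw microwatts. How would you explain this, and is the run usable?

The fill volume explains it. Half as much culture gives half the power and heat, while rate constants and peak times stay the same. Copper toxicity would hardly give an identical halving across a fiftyfold dose range.

The run is probably usable:

1. Get each actual volume by weighing the ampoules against an empty one with its cap, then divide power and heat by that volume. The curves should nearly coincide.
2. Ask the student how the ampoules were made up. If copper meant for 3 mL went into 1.5 mL, the doses are double their labels. Unchanged peak times suggest that the inoculum density was right.
3. Treat small remaining differences cautiously, because the treated ampoules had more headspace oxygen per mL. The early rate constants are your safest comparison.

If the curves do coincide, your result is that copper had little or no effect up to 50 µM. That is plausible for a yeast, especially in a rich medium that binds copper.

Next time, dispense 3 mL throughout from one inoculated batch, and add a 1.5 mL untreated control to confirm the volume effect. Try 0, 50, 150, 500, 1,500 and 5,000 µM, checking pH and precipitation at the top doses. If you need to see effects at low doses, use a defined medium.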